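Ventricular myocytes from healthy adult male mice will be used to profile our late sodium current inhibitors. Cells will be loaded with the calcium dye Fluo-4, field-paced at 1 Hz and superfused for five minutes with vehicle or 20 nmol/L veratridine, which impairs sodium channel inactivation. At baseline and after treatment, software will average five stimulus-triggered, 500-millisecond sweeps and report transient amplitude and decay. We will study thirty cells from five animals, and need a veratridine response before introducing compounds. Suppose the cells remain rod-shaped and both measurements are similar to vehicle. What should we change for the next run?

The tempting explanation is too little veratridine, since 20 nmol/L is well below the micromolar concentrations commonly used. It should modify only a small fraction of sodium channels. However, normal channels conduct for about a millisecond, whereas modified ones can conduct hundreds of times longer. Five minutes at 1 Hz gives 300 beats over which sodium can accumulate, weaken calcium extrusion through the exchanger and load the sarcoplasmic reticulum. Underdosing remains possible, but we cannot assume it. Those same beats provide repeated openings for a drug that favours open channels, so inadequate pacing is a lesser concern.

Fluo-4 saturation could conceal a larger peak, although ordinary transients in healthy cells usually leave some headroom, and a marked slowing of decay should still show. Changing dye is therefore unlikely to help much. Rod shape offers little evidence either way, since it excludes only severe overload.

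We then need to consider where extra calcium would appear. A loaded store can discharge spontaneously between beats, shedding its excess while the triggered transient changes little. At 1 Hz, each cycle lasts 1,000 milliseconds, and our sweeps capture only the first 500. Waves or extra transients in the second half are never recorded. An irregular event within one sweep is reduced to a fifth of its size by averaging, and may barely affect the reported amplitude or decay. With just 2.5 seconds sampled per condition, cells could be clearly arrhythmic and still resemble vehicle, however many we study.

For the next run, we should change the acquisition first. We would keep 20 nmol/L and record continuously for about a minute at baseline and after treatment, scoring unaveraged traces for extra releases against vehicle, with cells grouped by animal. We are sure the blind interval exists and think the risk of a hidden response is considerable, though unproven. As a precaution, we can finish with a higher concentration in cells that stay regular, which would reveal whether dose was limiting.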